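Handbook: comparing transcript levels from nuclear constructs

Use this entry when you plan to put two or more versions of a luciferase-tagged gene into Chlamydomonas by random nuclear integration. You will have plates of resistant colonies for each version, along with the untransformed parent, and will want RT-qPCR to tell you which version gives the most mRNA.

Resistant colonies are often mostly non-expressers. When about a third or fewer express, RNA from unscreened pools can look alike across constructs that differ severalfold in activity.

1. Assay luciferase in 96 random clones per construct against the parent. You need your own count, because laboratories see anything from under 5% to about 80% expressing.
2. If most clones express for every construct, try unscreened pools, which saves work. Go on to step 3 if activity differs while mRNA does not, or if any construct has only a minority expressing.
3. Screen equal numbers, about 160 per construct, and rank them by parent-subtracted luminescence divided by chlorophyll fluorescence. Equal screens keep the selection comparable.
4. Expand and retest each top five, since expression can be lost. Pool equal cell numbers for DNase-treated RNA. Using these active clones is what reveals the differences.
5. Run RT-qPCR, normalizing to GBLP. To exclude background, require signal well clear of parental and no-reverse-transcriptase controls.
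6. Report the fold change as a comparison of top expressers, and list the fraction expressing separately.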